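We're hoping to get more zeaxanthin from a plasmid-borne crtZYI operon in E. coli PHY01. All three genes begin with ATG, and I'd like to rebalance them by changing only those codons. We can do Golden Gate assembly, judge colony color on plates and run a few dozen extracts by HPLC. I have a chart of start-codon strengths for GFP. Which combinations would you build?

Most people would pick strong, medium and weak codons from the chart. But in E. coli those strengths vary by gene: CAA, silent in GFP, beats GTG in lacZ behind identical upstream parts.

You can do without the chart. Put NNN at each gene's start, assemble by Golden Gate, pick strongly colored colonies, and compare their zeaxanthin with the all-ATG parent's by HPLC. In this system, that can raise output about tenfold, although an advantage over chart-picked codons is unproven. Sequence your best producers and keep them, even if none of their starts is ATG, GTG or TTG.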